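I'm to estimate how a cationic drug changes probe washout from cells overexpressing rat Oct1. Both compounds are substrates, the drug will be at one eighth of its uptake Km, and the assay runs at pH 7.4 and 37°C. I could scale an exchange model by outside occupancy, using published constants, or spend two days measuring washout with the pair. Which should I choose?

The model predicts a combination from separate measurements, although both compounds draw on one carrier. Such predictions fail when partners get in each other's way. Enzymes that help singly on yeast fat droplets can disappoint together, probably for lack of surface. If my drug accumulates and crowds Oct1's inner face, I'd predict slight acceleration where exit really slows.

Human OCT1 gives grounds for suspicion: sumatriptan well below its uptake Km about doubles retained dobutamine within two minutes, though the site is unproven. Neither occupancy nor uptake inhibition sets a ceiling on that effect. I'll measure. I'll preload for 60 minutes, wash twice, and compare drug with buffer at zero, 30 seconds, and 2, 5 and 10 minutes, alongside empty-vector cells.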